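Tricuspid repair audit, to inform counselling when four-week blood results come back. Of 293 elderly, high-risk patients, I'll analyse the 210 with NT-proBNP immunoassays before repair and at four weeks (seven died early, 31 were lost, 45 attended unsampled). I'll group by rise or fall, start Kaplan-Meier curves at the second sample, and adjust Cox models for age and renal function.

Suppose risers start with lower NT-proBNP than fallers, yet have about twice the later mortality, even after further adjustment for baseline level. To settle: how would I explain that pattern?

NT-proBNP is released by stretched myocardium, cleared substantially by the kidneys and sampled on two days when congestion may differ. Unusually low first values tend to rise and high ones to fall, so regression to the mean readily explains why risers start lower. It does not explain away doubled mortality after baseline adjustment. At the same starting level, however, a riser necessarily has the higher four-week value, so the attained level may carry the information.

The 83 excluded patients could differ from those retested. To manufacture a twofold association, their absence would have to depend strongly on both direction of change and later death. Simply being sicker or healthier would not suffice. Starting follow-up at the second sample also avoids immortal time bias and matches the patients being counselled.

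The likeliest explanation is that a rise marks persistent or worsening cardiac stress, perhaps from residual regurgitation, ventricular dysfunction or congestion with declining renal clearance. Among patients retested at four weeks, it signals roughly twice the subsequent death rate of comparable fallers, and a low starting value does not cancel that warning. A substantial rise warrants review of fluid status, renal function and echocardiography, although it does not prove that the repair failed.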